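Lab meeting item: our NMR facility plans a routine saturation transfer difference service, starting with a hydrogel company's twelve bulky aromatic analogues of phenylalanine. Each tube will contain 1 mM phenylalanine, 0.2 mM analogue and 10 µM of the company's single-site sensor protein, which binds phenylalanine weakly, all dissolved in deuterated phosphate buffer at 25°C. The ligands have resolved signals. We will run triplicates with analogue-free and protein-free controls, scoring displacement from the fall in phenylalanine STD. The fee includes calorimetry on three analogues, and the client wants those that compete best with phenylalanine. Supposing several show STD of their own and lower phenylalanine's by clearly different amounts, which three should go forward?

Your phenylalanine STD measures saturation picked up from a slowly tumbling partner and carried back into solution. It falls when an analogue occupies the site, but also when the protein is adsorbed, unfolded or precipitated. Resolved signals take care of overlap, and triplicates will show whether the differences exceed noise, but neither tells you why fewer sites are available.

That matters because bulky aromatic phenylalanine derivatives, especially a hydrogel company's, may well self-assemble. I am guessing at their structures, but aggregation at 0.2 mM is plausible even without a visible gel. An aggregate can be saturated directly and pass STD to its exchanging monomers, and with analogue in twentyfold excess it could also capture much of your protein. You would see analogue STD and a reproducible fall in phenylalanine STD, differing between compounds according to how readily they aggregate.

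Does anything in these tubes actually point that way? Everything is described as dissolved, phenylalanine at 1 mM is far below its solubility, and the client's line of business is no evidence of aggregation at 0.2 mM. An analogue's own STD is just what binding to the sensor would produce. Substantial assembly should also show in the protein-free tubes you already plan, as STD without protein or as broadened or missing signals, so it calls for no extra experiment.

That leaves the protein as the only slowly tumbling partner you have reason to expect, and it has one site. At 10 µM it barely depletes either ligand, and every analogue is tested at the same concentration against the same reporter. A larger fractional fall in phenylalanine STD then means that the analogue has taken a larger share of that site. The analogues' own signals make a poorer ranking, because they also depend on exchange rate and binding geometry.

Send forward the three that lower phenylalanine STD most relative to the analogue-free control, and let the calorimetry measure their affinities as planned.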